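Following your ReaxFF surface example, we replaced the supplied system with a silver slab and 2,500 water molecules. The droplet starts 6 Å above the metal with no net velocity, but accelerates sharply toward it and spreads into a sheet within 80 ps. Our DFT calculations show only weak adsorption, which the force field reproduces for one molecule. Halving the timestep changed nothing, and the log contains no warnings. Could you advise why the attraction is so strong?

The likeliest cause is spurious charge transfer. Standard ReaxFF charge equilibration (QEq) lets charge flow between objects at any separation, so the droplet and slab can become oppositely charged and attract. A single molecule at its adsorption distance may not reveal this, and it produces no warnings.

To check, sum the charges on the water and on the silver in the first frame, then repeat with the droplet 20 Å away, clear of periodic images. Each total should be essentially zero. If they aren't, constrain each to be neutral separately, provided your implementation allows it and you don't need interfacial reactions. Otherwise use ACKS2, which suppresses long-range transfer but needs parameters fitted for it.

If the totals are near zero, suspect excessive van der Waals attraction, which adds up over many molecules within the usual 10 Å cutoff. Compare energy against height for one molecule and a water layer with dispersion-corrected DFT, and refit the silver/water terms if they disagree. Also check that the water alone holds together with a reasonable surface tension.

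The spreading itself may be right, because clean silver is hydrophilic even though single molecules bind weakly. The sharp pull from 6 Å is the suspicious part. If you only need wetting, SPC/E water with a silver interaction fitted to your DFT avoids QEq altogether.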